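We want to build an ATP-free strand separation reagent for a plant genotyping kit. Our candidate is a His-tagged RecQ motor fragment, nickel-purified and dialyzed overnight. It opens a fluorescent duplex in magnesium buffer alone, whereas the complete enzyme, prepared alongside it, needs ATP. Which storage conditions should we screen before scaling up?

Hold the storage screen, because your reagent may be running on co-purified nucleotide that a cleaner production process would remove. A fragment can apparently keep nucleotide that the complete enzyme loses overnight.

Compare their A260/A280 ratios: about 0.6 indicates clean protein, while near 1 is suspicious. Redialyze the fragment until its ratio settles near 0.6, then assay old and new material at matched concentrations, with and without ATP. Retention is sparsely documented, so let this test decide. If activity now needs ATP, plan for your kit to include it.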